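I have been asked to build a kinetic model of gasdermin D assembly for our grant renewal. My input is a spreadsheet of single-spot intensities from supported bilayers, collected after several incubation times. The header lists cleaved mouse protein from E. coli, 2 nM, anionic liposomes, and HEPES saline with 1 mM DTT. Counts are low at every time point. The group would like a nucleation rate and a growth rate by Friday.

I could fit those low counts as slow nucleation, but that rate might mostly describe the DTT. At 2 nM protein, this much reductant can sharply reduce stable binding. Failed assemblies may wash off without ever appearing as monomers, so normalized histograms would conceal the loss.

My first request is therefore a matched set of one-hour incubations: no reductant, 1 mM DTT, and uncleaved protein. Other groups' findings disagree, so I need to see how our preparation responds. I will calculate carryover as stock reductant concentration over dilution factor, for the caspase too, and have the stocks exchanged if needed. Switching to TCEP would not help.

I will compare dilution-corrected spots per area. If DTT depresses them, we repeat the time course without it. Then I can fit Gaussians at monomer multiples, correct for dark fluorophores and estimate rates.

I also cannot assume bacterial protein is unacylated. I will request N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and a blot, controlled with C192A and omitted hydroxylamine. Even a positive result would not prove DTT acts through deacylation.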